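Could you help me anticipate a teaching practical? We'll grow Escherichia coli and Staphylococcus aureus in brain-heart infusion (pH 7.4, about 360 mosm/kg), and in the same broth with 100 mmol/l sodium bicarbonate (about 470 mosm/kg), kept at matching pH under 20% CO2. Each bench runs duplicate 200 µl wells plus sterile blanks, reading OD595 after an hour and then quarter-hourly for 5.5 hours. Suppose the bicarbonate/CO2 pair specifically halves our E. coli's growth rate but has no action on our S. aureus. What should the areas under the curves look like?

My first thought is whether the salt itself slows growth. The extra 110 mosm/kg equals roughly 0.35% sodium chloride, which S. aureus will barely notice and which should cost E. coli a few percent at most. Halving its rate would take several times that addition.

Next I check the buffer. Twenty percent CO2 gives roughly 4.5 mmol/l dissolved gas, which against 100 mmol/l bicarbonate gives pH 7.4–7.5. That works, provided the gas is maintained during readings as planned.

Could saturation hide the difference? With a rough 30-minute doubling time, a starting OD of 0.01 and a ceiling near 1, control E. coli levels off at four to five hours. At 60 minutes per doubling, it only reaches about 0.5 by the end, giving roughly 30% of the control area. Starting at 0.05 allows more catching up and gives nearer 55–60%.

So I expect a clearly smaller blank-subtracted area for E. coli in bicarbonate/CO2, roughly a third to a half of control with a light inoculum, and about equal areas for S. aureus. I would start near OD 0.01 and tell students that halving the rate need not halve the area.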